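At 20 µM, a TGFβ receptor inhibitor can make fibroblasts remodel collagen, the very activity it suppresses at lower doses. The receptor's pathway stays silent, but the drug probably acts on something else, and the receptor appears dispensable. Whenever a reagent has two ways of moving a readout, their sum is easily mistaken for the advertised action.

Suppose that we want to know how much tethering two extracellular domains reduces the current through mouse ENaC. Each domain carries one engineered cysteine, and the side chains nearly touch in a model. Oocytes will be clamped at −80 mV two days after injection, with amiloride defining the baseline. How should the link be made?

Any linking reagent may likewise alter current without linking anything. Here peroxide, the obvious choice, corresponds to the drug, and a lone thiol to its other target. Peroxide can strongly inhibit ENaC through one unpaired engineered cysteine, possibly by overoxidation, and DTT does not restore the current. Unlike the collagen case, both actions point the same way, so normalizing to wild type overstates the tether's effect.

Try 1 µM copper sulfate for about 40 seconds, which can link a close pair while sparing the controls. Wash, then apply 10 mM DTT for one minute. Because sites differ, treat wild type and both single mutants identically. A link should give a change confined to the double mutant that survives washing and reverses with DTT. If the controls hold steady, report the copper value.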